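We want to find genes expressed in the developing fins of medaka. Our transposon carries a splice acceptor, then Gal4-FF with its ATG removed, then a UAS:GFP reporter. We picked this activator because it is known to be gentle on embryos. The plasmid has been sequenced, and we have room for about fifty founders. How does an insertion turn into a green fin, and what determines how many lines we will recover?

The missing ATG is what matters, because Gal4 can then be made only as a fusion to a trapped protein. Its abundance is set by the host gene, and its fusion partner may hamper it. As a rough model, a trap is visible when

host expression × fraction of activity retained × activator strength > detection threshold.

Rearranging, the minimum detectable host expression is inversely proportional to activator strength. Attenuating Gal4 therefore hides modestly expressed genes, and fifty founders may yield nothing. Little safety is gained, since Gal4-VP16 toxicity comes with overexpression and has not been evident in these fusions.

Only activator strength is yours to choose, so build the vector with Gal4-VP16. If you still want Gal4-FF, inject both versions side by side, each with and without transposase mRNA, and image them at the same stage with identical settings. Controls without transposase should be dark. Redesign a visibly dimmer vector before raising any founders.

This mechanism is inferred, and the evidence comes from one zebrafish backbone, so those injections are also your check that it holds in medaka.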